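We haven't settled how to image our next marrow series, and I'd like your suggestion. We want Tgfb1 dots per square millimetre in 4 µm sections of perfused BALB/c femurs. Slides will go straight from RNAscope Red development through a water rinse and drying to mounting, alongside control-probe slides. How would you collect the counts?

With tiny deposits in closely packed tissue, I first ask what else will be absorbing light. Anything dark that overlaps them can hide the weaker ones and pull a count down. In marrow, that is normally hematoxylin: crowded blue nuclei mask the small cells' dots, leaving mainly megakaryocytes visible, and the red product has to be viewed by TRITC/Cy3 fluorescence before cells are declared negative.

Your slides reach the coverslip without a counterstain. The nuclei will be just as crowded but nearly transparent, so they can't mask the dots in that way. A count per area doesn't require cell outlines, either.

Use ordinary brightfield at 40×, with fixed illumination and systematically spaced fields. Set the colour and size cutoffs on your negative control, count the dots, and divide by the marrow area sampled.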